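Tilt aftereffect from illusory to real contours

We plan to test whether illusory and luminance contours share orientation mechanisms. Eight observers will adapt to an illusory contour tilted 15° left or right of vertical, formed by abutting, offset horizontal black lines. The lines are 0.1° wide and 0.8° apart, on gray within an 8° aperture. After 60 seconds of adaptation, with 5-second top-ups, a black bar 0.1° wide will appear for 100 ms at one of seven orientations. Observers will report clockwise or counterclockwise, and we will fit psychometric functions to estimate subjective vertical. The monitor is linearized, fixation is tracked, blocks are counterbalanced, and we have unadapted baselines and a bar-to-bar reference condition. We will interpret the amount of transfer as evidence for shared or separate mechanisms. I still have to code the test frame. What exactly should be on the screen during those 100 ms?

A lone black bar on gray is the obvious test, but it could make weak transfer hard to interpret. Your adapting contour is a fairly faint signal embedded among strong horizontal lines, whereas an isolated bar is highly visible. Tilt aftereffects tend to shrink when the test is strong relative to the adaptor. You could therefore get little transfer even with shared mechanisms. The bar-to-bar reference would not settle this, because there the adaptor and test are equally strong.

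Suppose, though, that the two contours were equally visible. Would weak transfer then mean separate mechanisms? It still might not, because observers would adapt in a striped field and be tested in an empty one. Orientation responses depend on their surroundings, so an aftereffect acquired in one context may be only partly expressed in another. Matching mean luminance or contour strength would leave that risk untouched. The background itself needs to match.

For those 100 ms, show the black 0.1° bar on top of unbroken horizontal black lines, copying the inducers' 0.1° width, 0.8° spacing, gray field and 8° aperture. With no offsets, the bar is the only tilted contour present.

In comparison blocks, put the same bar on uniform gray of equal mean luminance, and measure each aftereffect against an unadapted baseline on its own background. The difference within observers will show how much the display matters. Base your conclusion on the matched condition, remembering that weak transfer there could still reflect the fainter adaptor.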